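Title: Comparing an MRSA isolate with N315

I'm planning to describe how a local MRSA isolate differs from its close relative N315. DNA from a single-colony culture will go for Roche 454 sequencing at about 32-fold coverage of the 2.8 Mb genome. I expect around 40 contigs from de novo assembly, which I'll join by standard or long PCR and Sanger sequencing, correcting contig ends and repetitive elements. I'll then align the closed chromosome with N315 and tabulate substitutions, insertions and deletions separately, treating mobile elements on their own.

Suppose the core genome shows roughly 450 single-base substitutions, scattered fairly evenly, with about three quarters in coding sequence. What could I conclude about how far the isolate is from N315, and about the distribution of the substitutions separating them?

With so few differences across 2.8 Mb, it is worth asking whether sequencing errors could supply many of them. The characteristic 454 error is a miscounted homopolymer, which produces an insertion or deletion, and you are tabulating those separately. Random substitution errors are outvoted at 32-fold coverage, while your Sanger finishing addresses contig ends and repeats. Even a pessimistic allowance of a few dozen false substitutions would leave the picture unchanged.

Taking the core as most of the chromosome, 450 substitutions amount to roughly one per 6 kb. Coding sequence makes up a little over 80% of an S. aureus genome, so three quarters is slightly below its proportional share, as expected if selection removes some protein-altering changes. The even spacing suggests gradual accumulation of point mutations, since recombination with a distant lineage would leave dense clusters.

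You could conclude that the isolate is very closely related to N315, with about 99.98% identity across the aligned core, and is separated from it by dispersed, mostly coding substitutions without obvious hotspots.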